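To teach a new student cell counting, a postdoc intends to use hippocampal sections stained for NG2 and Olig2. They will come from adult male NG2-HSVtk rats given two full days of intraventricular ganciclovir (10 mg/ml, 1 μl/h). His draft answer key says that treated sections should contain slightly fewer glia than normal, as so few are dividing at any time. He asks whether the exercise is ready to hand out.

The key would make a correct count look like failed staining. Although few of these glia divide at rest, this treatment wipes out over 99% of them in the hippocampus of these rats and leaves many neurons damaged or dead. Results differ between labs, so he should verify his own material against transgenic littermates given vehicle for two days. Have the student compare infused-side densities, scoring only double-labeled cells so that pericytes are ignored. Change the expected answer to "almost none," and begin the lesson with vehicle sections.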